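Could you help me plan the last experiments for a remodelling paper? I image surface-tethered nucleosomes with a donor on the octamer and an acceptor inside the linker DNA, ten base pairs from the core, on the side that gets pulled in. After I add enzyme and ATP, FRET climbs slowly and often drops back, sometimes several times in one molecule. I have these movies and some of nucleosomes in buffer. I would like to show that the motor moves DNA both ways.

Hold that claim until you have tested two alternatives. Your acceptor must enter the tightly wrapped core, where it may obstruct sliding and make the DNA slip back. Also, binding without ATP can give about half the rise and equally frequent resets. Your buffer movies exclude neither possibility.

1. Start with a native-gel sliding assay. Run your exact imaging construct beside unlabelled and exit-labelled nucleosomes, matching linkers and reaction conditions. Compare product positions and the fraction shifted, which is product intensity divided by total nucleosome intensity. If only your construct lags, its label impairs sliding.

2. Complete the imaging set, so that you have nucleosomes alone, enzyme only, enzyme with a non-hydrolysable ATP analogue, and enzyme with ATP. Keep to one octamer labelling class and remove blinking and bleaching. Compare peak heights and reset frequencies, crediting hydrolysis only with the excess over the controls.

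3. Examine your drops. A sudden return to the starting value after a slow climb favours slipping over continued forward travel, particularly when it repeats.

4. If sliding is impaired, write that DNA is drawn inward and that resets may be abortive attempts caused by the dye. Leave out bidirectionality and processivity. If you submit without the controls, state both the label and binding caveats.

5. Measure productive steps with an exit-side dye, which travels away from the core. Keep the entry linker long, because a very short one may support only binding-sized changes.

6. Change the dye or its attachment, and see whether gel sliding and resets change together. Simply moving it outward will not decide the matter, since obstruction and continued translocation both predict a similar, later peak.

The obstruction evidence covers one enzyme and one internal position, a steric cause is unproven, and other laboratories' results are mixed, so let your own gel guide you. If your construct slides normally and resets need ATP, true reversal or passage beyond the donor remains reasonable.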